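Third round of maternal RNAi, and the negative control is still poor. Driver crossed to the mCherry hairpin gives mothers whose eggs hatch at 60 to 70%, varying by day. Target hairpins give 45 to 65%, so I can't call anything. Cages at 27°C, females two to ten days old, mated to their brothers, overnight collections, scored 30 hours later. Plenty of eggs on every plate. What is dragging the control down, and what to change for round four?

My first suspect is unfertilized eggs from the brother matings, since females lay plenty even when poorly mated. These are the causes I would consider, in order:

- The brothers may be poor sires, especially if raised warm, and they also pass driver and hairpin to the embryos. Use young wild-type males raised at 25°C, about one per two virgins, and allow two days for mating.
- Strong maternal GAL4 can itself reduce hatching, particularly at 27°C. Try 25°C, and switch drivers if that fails.
- Mixed ages and crowded or drying plates add daily variation. Use females three to six days old, fresh yeast and four hour collections, discarding the first plate. Line up 100 eggs on clean, humid agar, away from the yeast.

To separate these, cage control females with brothers or wild-type males at both temperatures. Add driver-only and hairpin-only mothers with wild-type males at 27°C. DAPI stain a 2 to 4 hour sample from each. Undeveloped eggs that disappear with new males indicate a fertilization problem, while losses in driver-only mothers implicate the driver. If only the mCherry combination fails, use another control hairpin at the same landing site.

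Start round four once the control reliably reaches about 85%, with three cages per hairpin and 36 hours before scoring at 25°C. Check knockdown by qPCR, as cooling can weaken it.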